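Where does a wrong assumption go during fitting? Virologists infer how many genomes found an infection in a plant cell from how often two colour tags coincide. If they impose equal colour shares on an uneven mixture, the inferred number falls.

Chemists fit neutron scattering from oil and water mixtures by assuming a simple blurred boundary. With sugar surfactants, the boundary's area can come out too large, probably because an extra layer is ignored. Each time, the error moves into the answer.

**Exercise.**

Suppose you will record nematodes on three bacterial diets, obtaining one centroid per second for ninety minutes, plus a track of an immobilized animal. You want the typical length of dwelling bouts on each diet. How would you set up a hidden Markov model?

**Solution.** You must assume a distribution for each state, the counterpart of the colour shares or boundary profile. Bout length, like founder number or area, inherits its faults. The customary Gaussian underrates outliers, even on a logarithmic scale, and turns them into switches that shorten bouts.

Choose Student's t emissions with five degrees of freedom. For features, skip turning angle, which is erratic at low speed. Use a reversal flag, speed and acceleration, since the last two correlate during dwelling. Transform both by asinh(value/noise), taking noise from the immobilized animal. Although freeing an assumption helps the virologists, here you also need restraint: pool the covariance and fix switching near 1/86,400 per frame, lifting these constraints for only one pass after convergence.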